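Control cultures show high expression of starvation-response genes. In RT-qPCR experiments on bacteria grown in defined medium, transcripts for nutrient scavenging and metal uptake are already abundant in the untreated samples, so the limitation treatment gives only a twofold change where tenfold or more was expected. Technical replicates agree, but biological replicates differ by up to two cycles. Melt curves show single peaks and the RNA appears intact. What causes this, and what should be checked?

Most likely your controls are already limited at harvest, leaving little room for further induction. Small differences in when each culture runs short would also explain the biological scatter. Check these in order:

1. The cultures may be harvested too late. Dilute replete precultures to an OD600 of about 0.01 and sample at a matched 0.2 to 0.3.
2. The medium may supply too little available metal. Iron is the usual culprit because it precipitates near neutral pH. Add 20 to 50 µM from a fresh stock after autoclaving, with citrate if your organism can use ferric citrate. In phosphate medium, a few µM of ferric chloride can leave a pseudomonad starved where the same amount of fresh ferrous sulfate suffices. This may not hold for your organism, so compare the two salts.
3. Handling may induce the genes, since washing and pelleting can alter transcripts within minutes. Harvest straight into RNA stabilizer or cold phenol-ethanol.
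4. Genomic DNA or unstable reference genes may compress the ratio, even with clean melt curves. Confirm that no-RT controls run at least five cycles later, and normalize to two or three validated references.

The quickest test is to grow three control cultures with and without extra limiting nutrient, sampling each early and at your usual density. Lower expression with supplementation implicates supply, while expression that rises only late indicates depletion or growth phase. If it stays high throughout and the handling and assay checks pass, try a fresh wild-type stock, as yours may carry a mutation in a regulator such as fur.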